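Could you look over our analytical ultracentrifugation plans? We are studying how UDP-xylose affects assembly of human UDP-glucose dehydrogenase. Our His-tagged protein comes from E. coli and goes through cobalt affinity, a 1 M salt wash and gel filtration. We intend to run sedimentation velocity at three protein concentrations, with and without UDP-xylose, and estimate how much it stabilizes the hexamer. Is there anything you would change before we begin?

Make a fresh batch and wash it on the cobalt column with **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**. Your present control almost certainly contains UDP-4-keto-xylose from the host, which neither salt nor gel filtration dislodges. Like UDP-xylose, it stabilizes the inactive hexamer, so you would underestimate the effect of your added ligand.

1. Finish your normal washes, then apply the borate until the nucleotide peak at 260 nm is over. Have about 20 column volumes ready, and omit glycerol because it complexes borate and drops the pH.
2. Recover the protein with 300 mM imidazole in 50 mM Na/K phosphate, pH 7.8, and dialyze thoroughly.
3. Scan a sample at about 7 mg/mL, boil it for one minute, cool it, pellet the precipitate and rescan. Using 1 cm values, compare nucleotide (supernatant A262 / 9,820) with subunits (A280 lost / 50,600). Extend the wash unless the ratio approaches zero.
4. Confirm that activity starts without a lag, then load both sets of cells from this batch.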